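In dense suspensions of swimming E. coli lacking the adhesin Antigen 43 (Δflu), cells doubled in length with cephalexin show weaker or equal collective motion compared with normal cells at the same volume fraction. Practical experience is that cephalexin can strongly increase clumping in wild-type cells. Simply comparing treated and untreated wild-type cells can therefore confuse length with stickiness.

Antigen 43 mediates ordinary clumping in strain W3110, but it is an untested explanation for the extra clumping. The drug could instead make cells sticky by altering their envelope or lysing a few of them.

In W3110, use Δflu for both lengths. Grow it in tryptone broth at 34 °C to an OD600 of 0.7. For long cells, add 0.01% cephalexin 1 h before harvest, which doubles mean length from about 2 to 4 µm. The untreated mutant resembles its parent in collective motion and chemotaxis, and the elongated mutant swims normally. This recommendation rests on successful use, without a side-by-side comparison of clumping in the treated mutant and parent.

Whenever you elongate cells, including Δflu, check for clumps, because normal swimming does not exclude them. Wash treated and untreated cells alike, match them at your highest volume fraction, and examine them by microscopy throughout your observation time. Count clusters that stay stuck together, not passing swirls. If both suspensions stay dispersed, proceed. If either clumps and carries flu, try Δflu for both lengths, then recheck dispersal and swimming. If clumps remain, try removing debris or elongating cells without the drug. Seeing clumps does not identify their cause.

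Compare lengths at matched volume fraction and channel height. If cells are dispersed, do not treat weaker collective motion in longer cells as a failed experiment. In channels 30 to 50 µm high, collective motion builds more slowly with volume fraction for the longer cells. In 8 µm channels, the difference disappears.

This length effect is established for W3110 Δflu at these sizes, and the clumping experience comes from its parent. Do not assume that longer filaments or surface swarms follow the same trend, or that other strains are free of clumping.

Keep the parent strain when you work only with untreated W3110, when both suspensions stay dispersed, or when natural aggregation is your subject. Otherwise, start with Δflu for both lengths, and do not attribute a difference to length while either suspension contains clumps.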